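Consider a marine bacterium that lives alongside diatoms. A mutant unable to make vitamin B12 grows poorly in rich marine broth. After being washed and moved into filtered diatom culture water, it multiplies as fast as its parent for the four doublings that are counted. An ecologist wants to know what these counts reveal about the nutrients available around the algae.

Suppose each cell arrives holding Q reusable B12 molecules. Without resupply, n doublings leave Q/2^n. Growth continues down to the local requirement Qmin, giving n = log2(Q/Qmin). A sixteenfold excess therefore explains four doublings without any external vitamin. Broth may impose a different Qmin, so poor growth there cannot establish depletion.

To test this idealized model, lower Q. Pregrow both strains in defined medium with ample or yield-limiting B12, preserving viability, then assay with and without B12. Rescuable failure confined to the depleted mutant suggests carryover. Prolonged normal growth justifies investigating supply or B12-independent metabolism.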